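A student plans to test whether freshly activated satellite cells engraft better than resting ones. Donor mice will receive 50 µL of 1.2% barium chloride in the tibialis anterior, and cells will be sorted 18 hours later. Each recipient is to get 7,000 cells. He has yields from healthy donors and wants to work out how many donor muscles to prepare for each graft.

Cells reaching the collection tube must have been present initially, survived the injury and been recovered. Hence:

Yield = starting cells × survival × recovery.

Donor muscles per graft = 7,000 ÷ yield.

Using healthy yields sets survival to one. In reality, survival falls as injection volume rises. It is roughly half after 10 µL and far lower after 50 µL. Extra donors could replace the missing cells, but the larger volume also delays division, altering the very state he wants to transplant.

He should therefore injure donors with 10 µL of the 1.2% solution, using a microsyringe, anaesthesia and analgesia. A starting allowance of 1,800 cells per muscle gives 7,000 ÷ 1,800, rounded up to four muscles per graft.

That allowance is only loosely established, so he should replace it with a low-end yield from his own 18-hour pilot. Pax7 sections at several levels, compared with uninjured tissue, will confirm survival and expose missed regions that would add resting cells. Good long-term healing after 50 µL says nothing about cells harvested this early.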